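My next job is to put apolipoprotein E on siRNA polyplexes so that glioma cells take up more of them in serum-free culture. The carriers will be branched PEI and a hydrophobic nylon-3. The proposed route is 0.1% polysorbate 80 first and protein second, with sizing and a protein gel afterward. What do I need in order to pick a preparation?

A gel band reflects how much protein comes along with the particles, so it cannot tell me what cells will accept. This precoat strengthens the band while cutting uptake to the free-siRNA level with both polymers. Sizing won't protect me either, since the PEI particles still look nearly normal.

I'll therefore leave out polysorbate and incubate the formed polyplexes directly with 12.5 µg/mL apolipoprotein E for an hour at room temperature. I'll compare their uptake and knockdown with those of uncoated particles, and keep the protein only if it improves the result I need.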